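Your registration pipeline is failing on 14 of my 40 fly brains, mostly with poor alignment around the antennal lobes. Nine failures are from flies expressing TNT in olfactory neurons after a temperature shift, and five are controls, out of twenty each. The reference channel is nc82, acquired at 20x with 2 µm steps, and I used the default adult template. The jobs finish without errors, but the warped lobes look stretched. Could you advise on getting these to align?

My best bet is a poor initial affine fit, which the warp compensates for by stretching the lobes. Nine versus five failures doesn't establish a TNT effect. Inspect the affine-only output and raw nc82 for a few failures:

- If the affine is off, verify voxel sizes and slice order, then rotate and crop to match the template.
- If the affine looks good, double the final warp grid spacing and increase regularization.
- If the lobes are displaced or unusually small, register them separately to a cropped template, falling back on BigWarp landmarks.

Rerun all 40 with the same settings, and measure volumes in native space, since warping can erase real shrinkage. For future brains, use 1 µm steps and coverslip spacers to prevent flattening.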